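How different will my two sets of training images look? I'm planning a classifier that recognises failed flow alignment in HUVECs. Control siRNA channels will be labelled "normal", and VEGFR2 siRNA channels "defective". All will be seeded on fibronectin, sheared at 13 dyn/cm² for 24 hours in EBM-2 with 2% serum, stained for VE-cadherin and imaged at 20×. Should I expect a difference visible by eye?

Your labels assume that a treatment always produces its known phenotype. But a phenotype is observed under particular conditions, and it can vanish when someone borrows the treatment and supplies their own. You're borrowing VEGFR2 knockdown and supplying the basal medium. With your choice, expect both sets to look aligned and elongated. The classifier would then either fail or learn incidental differences, such as staining brightness, and report them as defective alignment.

The specific behaviour isn't something you could deduce. HUVECs depleted of VEGFR2 respond to this level of shear much like controls in EBM-2 with 2% serum, whereas in M199 they align and elongate poorly. Growth supplements don't account for it, since the contrast remains with only 2% serum in each. A phosphorylation blot wouldn't warn you either, because shear still activates the receptor in EBM-2. The mechanism is unknown and the evidence comes from a single laboratory, so start small.

Move the cells into M199 with 2% serum and antibiotics four hours before flow, and use 15 dyn/cm². Add Tie-2 knockdown channels, which should be defective in either medium, watching for slight detachment in low-serum M199. Fit ellipses to over 500 cells across at least five fields per channel, and assign labels only once orientation and axis ratio confirm the defect.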